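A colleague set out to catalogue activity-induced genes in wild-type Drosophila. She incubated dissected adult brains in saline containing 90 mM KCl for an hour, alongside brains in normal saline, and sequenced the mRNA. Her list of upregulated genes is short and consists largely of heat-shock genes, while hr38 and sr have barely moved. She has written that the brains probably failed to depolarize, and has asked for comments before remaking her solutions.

The telling detail is the pairing of KCl with a one-hour harvest. That interval suits optogenetic or thermogenetic firing, but KCl induces activity genes more slowly in dissected brains. Weak markers and mostly stress genes are expected then, even after successful depolarization. She should repeat with 90 minutes of continuous KCl and immediate lysis, including time-matched saline and freshly dissected controls. Before sequencing again, she should confirm clear hr38 induction by qPCR. Evidence for the best time is limited, so spare brains should go toward comparing 60, 90 and 120 minutes.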